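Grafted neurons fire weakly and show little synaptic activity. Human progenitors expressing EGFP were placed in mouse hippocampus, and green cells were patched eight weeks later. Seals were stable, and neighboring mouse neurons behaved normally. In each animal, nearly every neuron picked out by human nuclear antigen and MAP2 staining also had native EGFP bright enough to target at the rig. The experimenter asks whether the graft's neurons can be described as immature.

Yes, they can. Choosing green cells understates maturity when neurons silence their reporter as they develop and so drop out of the sample. Here, however, human neurons were identified by independent staining, and almost all were visible without amplification. There is no sizable hidden population, so the green cells are a reasonable sample.

Summarize firing and synaptic currents by animal in the usual way, and include the staining counts. Report that the grafted neurons are functionally immature at eight weeks, which fits the slow pace of human neuronal development.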